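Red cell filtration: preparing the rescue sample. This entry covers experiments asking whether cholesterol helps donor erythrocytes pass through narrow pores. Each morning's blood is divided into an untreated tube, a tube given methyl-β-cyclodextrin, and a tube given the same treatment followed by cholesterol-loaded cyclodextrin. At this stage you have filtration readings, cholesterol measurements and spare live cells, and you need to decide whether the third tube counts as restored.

Cholesterol readings come from extracts that pool the whole membrane. They can return to baseline while rim domains remain absent and filtration remains impaired.

1. Confirm that content recovered without overshoot, since excess cholesterol is another perturbation.
2. Spin the cholesterol probe mCherry-D4, in medium containing 1 mg/mL albumin, at 20,000 g for 10 minutes, because aggregates can resemble domains.
3. Stain suspended cells from every tube at 0.55 µM and 20 °C for 25 minutes, then rinse gently. Avoid filipin, which distorts cells.
4. Allow four minutes on poly-L-lysine, change the medium, wait four more, and image confocally at once. Keep timing and temperature constant, because both alter domains.
5. Count rim and central domains per face separately. This matters most, as central domains can reappear alone and the probe also binds outside domains.
6. Pass the tube only if content, counts and rim/(rim + central) meet tolerances preset from untreated replicates, because no validated cutoff exists. Otherwise, record partial restoration, which leaves cholesterol's role open.

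The link to deformability is thinly supported and not proven causal, so log filtration beside every count.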